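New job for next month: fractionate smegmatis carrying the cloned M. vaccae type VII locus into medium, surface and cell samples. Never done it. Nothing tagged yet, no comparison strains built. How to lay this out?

Start with the strains, because cloning will take most of the month, while fractionation takes about two days.

- Tag a likely substrate, such as the EsxA homologue, with a C-terminal HA, keeping it beside its partner gene. Tags can block export, so build a second placement too.
- Make the same tagged construct with an in-frame eccC deletion as your export control, and keep the untagged strain to check antibody specificity. A secretion motif mutation is a less certain control, since it can stop release into the medium yet leave protein in the surface sample.
- Order anti-HA and an antibody to GroEL2 or RpoB to monitor lysis.

For the run, grow three independent 50 mL cultures per strain in albumin-free Sauton's to an OD600 of 0.6 to 0.8. Omit Tween from the final culture, since it sheds surface proteins. Pellet, filter the medium at 0.2 µm, and precipitate it with 10% TCA. Rotate the gently rinsed cells in 1 mL of 0.5% Genapol X-080 for 30 minutes at room temperature, then spin twice for the surface sample. Bead-beat the pellet for the cell sample.

Blot known culture equivalents onto 0.2 µm membrane, as Esx proteins are small. You want outside signal that depends on eccC, with the lysis marker staying inside. If export survives the deletion, try a host lacking its own ESX-1. If tagging fails, use mass spectrometry.

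Practise on your existing strain while you clone.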